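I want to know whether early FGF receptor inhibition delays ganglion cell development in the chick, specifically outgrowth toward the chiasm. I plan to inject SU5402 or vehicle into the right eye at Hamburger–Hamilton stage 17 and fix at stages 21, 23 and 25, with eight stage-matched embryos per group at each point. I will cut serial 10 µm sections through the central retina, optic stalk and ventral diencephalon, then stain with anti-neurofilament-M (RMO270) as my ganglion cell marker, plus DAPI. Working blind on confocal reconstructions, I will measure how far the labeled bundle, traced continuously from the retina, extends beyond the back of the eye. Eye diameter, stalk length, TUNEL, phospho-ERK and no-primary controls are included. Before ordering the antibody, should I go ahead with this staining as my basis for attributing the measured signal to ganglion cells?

Neurofilament-M marks neurons generally, so the attribution depends on what else could contribute axons to this bundle between stages 21 and 25. That is roughly three and a half to five days of incubation, when ganglion cells are the first retinal neurons to differentiate. Other retinal cells can express neurofilament later, but their processes stay within the eye, and I am measuring beyond it.

Centrifugal fibers from the isthmo-optic nucleus do share the optic nerve and would be a real problem in older embryos. They reach the retina days after my last fixation, so timing rules them out. The ocular motor and trigeminal nerves should stain, but they run through the mesenchyme outside the stalk, and I would not reach them by following a bundle out of the retina. Early tracts in the ventral diencephalon should stain too. They would contaminate a measurement of total fluorescence near the chiasm, but I am only counting what I can trace continuously from the eye through serial sections. Any ambiguity should be limited to the very front of the oldest bundles, leaving the identity of the bundle itself clear.

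Could SU5402 make the label misleading? It might reduce the number of ganglion cells or postpone their differentiation, but either fits within the developmental delay I am asking about. I see no plausible way for it to send another cell type down the stalk. A smaller eye, a shorter stalk or dying cells could also shorten the bundle, and my size measurements and TUNEL already address those. Stage matching handles general retardation, phospho-ERK reports whether the drug acted, and the no-primary sections cover background from the secondary antibody.

A more selective nuclear marker such as Brn3a would identify cell bodies while telling me nothing about where their axons end. Here the specificity comes from age and anatomy, and the antibody only needs to show young axons well. I am confident that a bundle leaving the retina through the stalk at these stages belongs to ganglion cells. I will order RMO270 and go ahead as planned.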